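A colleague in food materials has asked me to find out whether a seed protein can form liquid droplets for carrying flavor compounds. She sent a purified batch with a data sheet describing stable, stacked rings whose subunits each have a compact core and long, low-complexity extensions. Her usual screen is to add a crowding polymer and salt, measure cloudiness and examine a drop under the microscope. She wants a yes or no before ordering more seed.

The stacked rings are what catch my eye. Their contacts may occupy the very extensions that could drive condensation, so her screen might produce lumps of intact rings and wrongly rule out the subunits.

I will start by raising urea stepwise until light scattering shows dissociation, checking by circular dichroism that the core survives. I cannot assume a seed protein has such a window, and if it unfolds first, I will stop.

Suppose the minimum is 3 M. The protein goes into 4 M urea first. If that premix supplies a quarter of the sample, the polymer and salt solution needs (3 − 0.25 × 4)/0.75, or about 2.7 M urea, to keep the rings from returning. I will image this beside samples with buffer only, urea only, and polymer plus salt, because cloudiness says nothing about shape.

If we can obtain a variant unable to form rings, I will try it without urea to check that denaturation is not responsible. Droplets would show that the protein can condense, although she would still need a food-compatible way to free its subunits.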